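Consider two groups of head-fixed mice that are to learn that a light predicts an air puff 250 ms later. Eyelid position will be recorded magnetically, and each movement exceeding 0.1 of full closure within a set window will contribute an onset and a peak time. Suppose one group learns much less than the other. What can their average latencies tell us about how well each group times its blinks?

Assume that detections mix learned blinks with random movements, a premise resting on anecdote. If their mean latencies are L and R, and the random share is f, the observed mean is

M = (1 − f)L + fR.

Groups with identical L can thus differ in M when f differs and R is unequal to L. Whether this explains real timing gaps remains a hypothesis.

If random movements are small, comparing at equal size should lessen their influence. Hence plot amplitude against latency and fit latency with and without trial amplitude, checking the adjustment against large, size-matched responses. Yet small movements could be immature learned blinks, so adjustment might remove a true difference in L.

We therefore need f. Apply the same threshold, window and stability rule to stimulus-free stretches, avoiding prescreened baselines, which bias the count downward. Then, roughly,

f ≈ stimulus-free detection rate / cued detection rate.

When f is small in both groups, M approximates L, so keep the unadjusted fit, as you would if the fits agreed. When f is greater in poor learners and adjustment shrinks the gap, lead with the adjusted fit and supply both.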